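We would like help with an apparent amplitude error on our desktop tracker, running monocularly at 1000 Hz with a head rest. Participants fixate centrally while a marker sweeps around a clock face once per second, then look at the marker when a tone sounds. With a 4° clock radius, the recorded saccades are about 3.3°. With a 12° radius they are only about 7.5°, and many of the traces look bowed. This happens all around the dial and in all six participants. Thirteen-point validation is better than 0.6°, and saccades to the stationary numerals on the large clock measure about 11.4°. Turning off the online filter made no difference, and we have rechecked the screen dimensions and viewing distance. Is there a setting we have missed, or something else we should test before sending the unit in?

Your tracker is very probably fine, and I would not send it in. Saccades to a target circling fixation fall short and curve as it speeds up, even when people can easily follow it with attention. Stationary numerals give 11.4° for a 12° target, which is normal undershoot, and a scaling fault would affect those saccades too.

At one revolution per second, the marker travels at about 25°/s on the small clock and 75°/s on the large one. Your gains (amplitude divided by radius) of 0.83 and 0.63 are about what I would expect at those speeds. The shortfall seems to arise in saccade programming, so it should not be read as where people saw the marker. It probably follows speed along the path more than revolution rate, although that is less certain, and your radius and speed are currently confounded.

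It is also worth checking how the saccades are scored. A parser can split a curved movement at a dip in velocity, or report only the first of two steps. Overlay its onset and offset marks on about 20 raw traces, and measure the landing point's distance from the clock centre. If the eye carries straight on towards the rim after the marked offset, adjust the offset criterion or score the components together, keeping distinct corrective saccades separate.

The most useful test is to interleave stationary markers with periods of 1, 2, 3 and 6 seconds at both radii, in both directions, with about 20 trials each. Blank the marker at saccade onset to limit adaptation, and keep the short saccades. The large clock at 3 seconds matches the small clock's present speed, so their gains should be similar. Amplitudes should recover as the marker slows, and bowing caused by the motion should flip when the rotation reverses. For an independent check, record a few trials with simultaneous electro-oculography or another tracker. Service is only worth pursuing if the two disagree or stationary targets also go wrong.

If you need accurate landings, slow the marker. For a gain near 0.85, start at about 20°/s, or one revolution per 1.3 seconds at 4° and 3.8 seconds at 12°, and adjust from your test. Making it tick in steps will not cure the undershoot. Stopping it at the tone should largely restore amplitude, but the landing then reports the stopped position. If you need the time people perceived, analyse landing angle separately from amplitude, and check it against a manual report made while fixating, since the angle tends to lag the marker.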